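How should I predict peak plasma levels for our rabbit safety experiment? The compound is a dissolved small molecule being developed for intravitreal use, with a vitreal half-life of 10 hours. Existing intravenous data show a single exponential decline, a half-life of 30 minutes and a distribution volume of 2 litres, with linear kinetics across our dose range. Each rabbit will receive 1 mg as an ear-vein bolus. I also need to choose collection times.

A hasty prediction built on that 10-hour half-life would put your peak hours too late and far too low. Your dose goes into an ear vein, so it is in the blood from the start.

Delayed arrival is a concern when drug is placed in the vitreous. It may then cross a slow intermediate stage, and you would simulate both direct transfer and a transit compartment. Your bolus never has to make that journey, so ordinary intravenous calculations apply.

1. Convert the systemic half-life to a rate constant: k = ln(2)/0.5 hours, or 1.39 per hour.

2. Calculate the starting concentration as dose divided by volume. Here, 1 mg in 2 litres gives 500 ng/mL. This is the predicted peak, reached as soon as the bolus has mixed.

3. Predict later concentrations as 500·exp(−1.39·t), with t in hours. That gives about 125 ng/mL at 1 hour, 31 at 2 hours and 8 at 3 hours. A single exponential needs no peripheral compartment.

4. Collect before dosing and at about 2, 5, 15, 30, 60, 120 and 180 minutes, which covers six half-lives. Use the opposite ear to avoid contamination from the injection site, and make sure the assay can quantify the last sample.

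5. Fit with proportional weighting so that the low values count, and confirm that log concentration falls in a straight line.

6. Compare the total area under the curve with dose/clearance. Clearance is k times volume, about 2.8 litres per hour, so expect roughly 360 ng·h/mL.

Save the vitreal half-life for when you dose the eye. Evidence for an ocular delay varies among drugs and labs, so check for it then by sampling from the first hour through three vitreal half-lives, with a tail to six. For this experiment, the single exponential is all you need.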